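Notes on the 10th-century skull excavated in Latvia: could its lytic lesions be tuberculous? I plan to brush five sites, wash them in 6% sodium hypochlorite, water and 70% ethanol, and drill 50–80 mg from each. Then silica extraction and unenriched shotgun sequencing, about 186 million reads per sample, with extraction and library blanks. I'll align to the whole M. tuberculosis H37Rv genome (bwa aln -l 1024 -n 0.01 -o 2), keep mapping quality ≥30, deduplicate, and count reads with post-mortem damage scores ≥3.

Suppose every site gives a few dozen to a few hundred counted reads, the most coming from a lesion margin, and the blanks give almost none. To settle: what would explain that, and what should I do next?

Permissive alignment to one genome collects reads from any relative sharing conserved sequence, and mapping quality measures only uniqueness within that reference. Soil mycobacteria and other actinobacteria penetrate buried bone beyond the bleach's reach. Their old DNA is also deaminated, and laboratory blanks never sample it.

Low counts at every site are therefore most simply explained by environmental bacteria, and do not establish tuberculosis. A porous lesion margin may just harbour more of them.

Next, classify the reads competitively against diverse mycobacteria and soil organisms, check for clustering in conserved genes, and compare with soil or unaffected burials. Then use targeted capture to seek damaged reads carrying variants specific to the tuberculosis complex.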